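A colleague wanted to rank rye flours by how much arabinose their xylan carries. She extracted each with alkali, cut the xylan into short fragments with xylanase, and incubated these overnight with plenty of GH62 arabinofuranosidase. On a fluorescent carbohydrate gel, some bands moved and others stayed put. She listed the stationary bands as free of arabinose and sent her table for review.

The stationary bands may still contain arabinose. GH62 can fail when the adjacent xylose bears arabinose or glucuronic acid, despite generous enzyme and time, so the most heavily decorated flour could be undercounted most. Before ranking, she should digest separate aliquots with GH62 and GH51 and run both beside untreated material. A band shifted only by GH51 suggests crowded arabinose, which tandem mass spectrometry or NMR can confirm. Evidence is limited and laboratories disagree, so she should first test both enzymes on known isolated and adjacent arabinoses.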